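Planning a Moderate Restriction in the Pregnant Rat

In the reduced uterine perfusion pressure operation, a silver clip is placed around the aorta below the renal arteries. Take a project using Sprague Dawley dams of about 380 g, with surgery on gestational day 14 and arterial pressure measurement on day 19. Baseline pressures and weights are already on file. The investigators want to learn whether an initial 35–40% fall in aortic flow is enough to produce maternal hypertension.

The usual approach is to fit a 0.20–0.23 mm clip and cite a 40% reduction in perfusion, but this greatly understates the initial loss of aortic flow. At 0.23 mm, the loss is on the order of 85%, which approaches occlusion.

A better first choice for this project is 0.43 mm, with 0.38 and 0.48 mm spacers on hand. Neither estimate has been extensively verified, so pilot measurements should decide the final size. Position a transit-time probe on the aorta between the clip site and the iliac bifurcation. Maintain uniform anesthesia through a ten-minute baseline and five minutes of constriction, then express each dam's reduction as 100 × (1 − constricted flow / baseline flow). An excessive reduction calls for a wider gap and an inadequate one for a narrower gap. Adjust finely, as the relationship is nonlinear, and recalibrate for different body sizes or clip designs.

After surgery, monitor hindlimb use, fetal survival and blood pressure, since a wider clip may not produce the same hypertension. Investigators who instead wish to reproduce the conventional model should retain its gap and describe the restriction as severe.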